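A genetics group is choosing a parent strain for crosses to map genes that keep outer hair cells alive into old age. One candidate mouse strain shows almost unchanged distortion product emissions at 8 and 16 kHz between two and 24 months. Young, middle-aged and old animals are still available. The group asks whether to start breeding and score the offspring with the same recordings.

Question 1: What could go wrong if breeding starts now?

Answer: The chosen parent may lack the desired trait. Emissions can stay nearly youthful when only about a quarter to a half of the outer hair cells remain at the corresponding place. Well-hearing strains can lose apical cells first, which makes 8 and 16 kHz particularly weak reassurance.

Question 2: How should the parent be qualified?

Answer: Collect cochleae at all three ages, preferably from recorded ears. Stain whole mounts with phalloidin and a myosin VI antibody. Count outer hair cells in 100 micrometer stretches from apex to base, including both test places. At each position, divide old density by that strain's mean young density and multiply by 100. Choose the parent on those percentages.

Question 3: Can a correction factor make emissions suitable for scoring survival in the offspring?

Answer: It cannot. The size of the mismatch is known from males of a single strain and supplies no conversion from decibels to cells. Scoring emissions would map the maintenance of emissions. To map cell survival, the group must count cells in the offspring too.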